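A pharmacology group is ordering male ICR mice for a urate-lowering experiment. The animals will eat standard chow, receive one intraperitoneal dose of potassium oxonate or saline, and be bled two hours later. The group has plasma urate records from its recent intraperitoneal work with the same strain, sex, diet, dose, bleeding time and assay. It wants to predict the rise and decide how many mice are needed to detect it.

Start with what sets the concentration. In a simple model, urate is made at rate P per unit volume, destroyed by uricase with rate constant u, and excreted with rate constant e. If a fraction f of uricase is blocked, then dC/dt = P − [u(1 − f) + e]C.

With constant inhibition, the treated-to-saline ratio approaches (u + e)/[u(1 − f) + e]. In practice, f rises and falls with absorption and elimination, so a measured ratio belongs to a particular regimen and sampling time.

That is why scaling from injection to gavage can fail. In chow-fed ICR mice, oral oxonic acid at 1.5 g/kg twice daily for one to three days can leave urate near saline levels four hours after dosing. Adding equal doses of inosine increases P, yet brings urate to only about 120 µM. Laboratories get differing results, and 250 mg/kg of oral potassium oxonate alone, daily for seven days, can raise urate in Kunming mice, with kidney injury. An unfamiliar regimen therefore needs a timed pilot.

Here, both the records and the plan concern the same injection under the same conditions. Nothing is being scaled, so the ordinary calculation applies.

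1. Divide the recorded treated mean by the saline mean to obtain R.
2. Multiply the expected saline concentration B by R to predict the treated concentration.
3. Calculate the expected difference, d = B(R − 1), and take the pooled standard deviation s from the records.
4. For 80% power at a two-sided 5% level, use roughly 16s²/d² mice per group, confirming small numbers with an exact calculation. Size the drug comparison separately, using the smallest reduction worth detecting.
5. Set standards to cover both expected concentrations, and bleed at two hours as planned.
6. Check against concurrent saline controls that the rise has recurred.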